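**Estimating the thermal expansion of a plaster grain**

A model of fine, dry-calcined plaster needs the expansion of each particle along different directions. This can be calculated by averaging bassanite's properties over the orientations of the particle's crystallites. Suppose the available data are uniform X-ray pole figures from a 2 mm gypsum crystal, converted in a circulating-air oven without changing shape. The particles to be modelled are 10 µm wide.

Measure orientation in gypsum ground to the intended size before heating. A millimetre-sized crystal apparently retains water despite ventilation, so its interior dissolves and reprecipitates at random. Micrometre grains can keep their alignment, and borrowing the large crystal's data would wrongly make them isotropic.

Calcine the powder for one hour at 130 °C, then take short electron diffraction exposures across several grains. Where a porous grain gives one consistent bassanite spot pattern, use direction-dependent properties. The limiting size is unknown, so check coarser fractions separately.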